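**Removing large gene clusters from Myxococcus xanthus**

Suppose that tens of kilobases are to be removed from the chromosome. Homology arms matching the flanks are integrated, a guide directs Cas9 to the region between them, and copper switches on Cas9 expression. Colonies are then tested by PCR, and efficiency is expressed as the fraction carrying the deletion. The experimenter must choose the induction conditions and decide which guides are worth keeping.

Continuous induction nearly halts growth at around 35–45 µM copper, depending on the strain, so a common choice is 25 µM for 48 hours. A good guide then gives deletions in about one colony in ten. A guide that gives none may still be usable, however, because a brief exposure far above the growth limit rescues some of them.

Before abandoning a guide, grow the cells without copper, add 200 µM for one generation (about 4 hours), and plate on copper-free medium. Prepare more plates than usual, as the loss of viability has yet to be pinned down. Screen about 300 colonies, since a rescued guide gives deletions in only about 1–2% of them.

The basis for this practice is narrow, amounting to very few guides at the myxovirescin cluster. At another locus, check the benefit by comparing uninduced, mildly induced and pulsed portions of one preculture, and repeat the comparison.

When too few cells survive, reduce the time or dose. Keep a guide that gives confirmed deletions, and replace one that gives none despite adequate survival.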